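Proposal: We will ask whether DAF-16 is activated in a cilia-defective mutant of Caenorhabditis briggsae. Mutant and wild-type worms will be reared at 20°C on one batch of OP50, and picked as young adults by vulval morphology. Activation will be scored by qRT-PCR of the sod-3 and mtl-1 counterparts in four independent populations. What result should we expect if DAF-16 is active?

Review: Unequal development is the usual objection, but staging by anatomy answers it. My concern is that two downstream responses must speak for everything a regulator does. A test of that kind overlooks any real activity that fails to produce those responses. The inhibitor GSK′872, for example, binds its purified target, yet for unknown reasons fails a cellular binding test that requires the target's heat stability to change.

Your additional requirement is the induction of two particular genes, so you could wrongly dismiss DAF-16. In C. elegans daf-10 sensory mutants, neither is induced in young adults, although longevity largely requires daf-16. Nobody knows why. I suspect yours could also be flat, but the pattern may not cross species.

The daf-10 signature consists mainly of lowered DAF-16-repressed genes, such as dod-24. Since your mutant is uncharacterized, sequence the RNA and test rising and falling genes separately against orthologues from several DAF-16 target lists. Confirm candidates by qRT-PCR, and attribute them to DAF-16 only if the mutation's effect shrinks significantly in a daf-16 null background.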